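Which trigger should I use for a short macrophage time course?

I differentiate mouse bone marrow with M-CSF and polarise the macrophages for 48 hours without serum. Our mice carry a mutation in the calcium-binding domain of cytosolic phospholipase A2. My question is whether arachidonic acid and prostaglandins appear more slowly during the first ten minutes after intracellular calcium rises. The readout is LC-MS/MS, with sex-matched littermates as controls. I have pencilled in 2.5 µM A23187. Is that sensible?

Yes, keep it. Ionophore becomes a poor choice in polarised marrow-derived macrophages when the goal is a survey of everything they can make. A 15-minute treatment can leave minor products undetected, whereas 3 hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium tends to yield much more COX and LOX output.

You, however, are asking about the minutes following a calcium rise. A23187 delivers exactly that event, and hours of exposure to bacterial factors would obscure it.

Put the cells in PBS with 1 mM calcium chloride at 37 °C and add your ionophore. Stop separate wells at, say, 0, 2, 5 and 10 minutes by transferring the supernatant into two volumes of ice-cold methanol with deuterated standards. Run solvent controls alongside, extract as usual, and plot amount per unit of protein against time for each genotype.

Experience of how strongly these cells respond differs between labs. Check first that wild-type cells stay viable and give quantifiable early peaks, and describe your result as rapid calcium-driven synthesis.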